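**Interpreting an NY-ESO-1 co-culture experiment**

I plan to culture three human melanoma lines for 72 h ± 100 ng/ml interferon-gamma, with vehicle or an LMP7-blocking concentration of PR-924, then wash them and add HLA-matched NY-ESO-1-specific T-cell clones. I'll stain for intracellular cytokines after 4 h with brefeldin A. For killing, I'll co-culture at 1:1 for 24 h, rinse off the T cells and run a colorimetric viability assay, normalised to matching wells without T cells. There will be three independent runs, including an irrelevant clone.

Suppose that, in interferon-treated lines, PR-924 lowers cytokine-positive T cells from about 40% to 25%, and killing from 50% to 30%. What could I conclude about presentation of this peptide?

Let's ask how PR-924 could lower both readouts without changing presentation. It might kill melanoma cells, leaving fewer to stimulate the clone. However, we normalise killing to matching drug-treated wells without T cells, so direct cell loss is accounted for. Fewer targets would also raise the effector-to-target ratio, tending to increase fractional killing. We would need substantial target loss to explain the cytokine drop, which is unlikely at a selective dose and would be obvious in those same wells.

Could the drug reach the T cells instead? We wash before adding them, and PR-924 binds covalently, so inhibition persists in the targets while little free drug carries over.

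We therefore have an early recognition readout and a later killing readout that each fall by roughly two fifths. With the irrelevant clone at background, we can conclude that LMP7 activity promotes presentation of this peptide in these interferon-treated lines, especially if the drug does less without interferon. We have measured presentation functionally, so we cannot infer that peptide abundance fell by the same fraction, or that LMP7 itself makes the decisive cut. The remaining response could reflect other catalytic subunits or incomplete inhibition.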